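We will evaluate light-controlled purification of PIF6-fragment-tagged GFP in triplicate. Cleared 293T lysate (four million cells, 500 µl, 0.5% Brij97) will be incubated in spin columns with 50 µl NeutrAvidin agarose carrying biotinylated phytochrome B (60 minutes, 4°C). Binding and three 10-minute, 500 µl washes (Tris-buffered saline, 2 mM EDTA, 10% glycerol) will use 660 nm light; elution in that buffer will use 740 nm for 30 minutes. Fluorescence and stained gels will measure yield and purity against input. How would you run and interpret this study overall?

Your eluate will contain whatever far-red light releases plus whatever would have come off anyway, so it is worth estimating the second part. Four million cells give very roughly 0.5 to 1 mg of soluble protein. Even if the beads retained 50 µl of liquid each time, three 500 µl washes would dilute it about a thousandfold, leaving under a microgram. Spun columns retain much less, so trapped lysate should be minor beside microgram quantities of GFP. It would matter only if expression were very poor.

Proteins adsorbed to the beads are also unlikely to mislead you. They would have to survive thirty minutes of washing and then emerge in the same buffer when only the wavelength changes. That switch releases PIF6 from phytochrome B but does nothing to ordinary sticking. A parallel column mock-eluted under 660 nm will measure this leakage, and untagged GFP will confirm that capture needs the tag.

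Stray light deserves some practical care, because room light can switch phytochrome back towards its binding state and allow recapture. Handle the columns under dim green light, keep the beads mixed during illumination, and spin out the eluate straight after the 740 nm step. Neither working wavelength should appreciably bleach GFP.

I would run the study as planned, keeping the input, flow-through, washes, eluate and beads. Calculate yield as blank-corrected fluorescence times volume relative to input, with samples diluted into matching buffer, and estimate purity from the fusion band's share of its gel lane. Expect a strongly enriched, dominant fusion band after 740 nm and little in the mock elution, which you can read as light-controlled purification. If yield is modest, fluorescence in the flow-through points to limited capacity or a cleaved tag, while fluorescence on the beads calls for a second elution.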